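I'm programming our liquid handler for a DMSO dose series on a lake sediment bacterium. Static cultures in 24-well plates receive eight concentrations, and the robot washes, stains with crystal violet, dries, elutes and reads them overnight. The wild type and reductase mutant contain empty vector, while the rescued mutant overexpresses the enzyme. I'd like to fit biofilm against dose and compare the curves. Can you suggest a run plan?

Curves fitted straight from that run could wrongly suggest that only the overexpressor responds. DMSO can stimulate attachment mainly on the oxygen-limited floor, but the robot pools this with the ring at the air interface. An empty vector can boost that ring until a twofold wild-type response looks flat, while a stronger response remains visible. Extra doses won't remove this compression.

Program a stop between drying and elution. Image each floor from beneath and each wall from the side, tilting the plate where necessary. Score the rings, and measure blank-corrected staining over a fixed floor area at constant exposure. Commit to floor signal as the primary curve, then plot ring scores and eluted totals beside it.

Also reserve wells for wild type and mutant lacking any plasmid, at every dose including zero. Vector effects are poorly understood, and these wells reveal whether your backbone or selection changes the baseline. Verify rescue by measuring dimethyl sulfide.

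Drop the imaging stop only if a pilot shows light rings or a response large enough to survive pooling.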